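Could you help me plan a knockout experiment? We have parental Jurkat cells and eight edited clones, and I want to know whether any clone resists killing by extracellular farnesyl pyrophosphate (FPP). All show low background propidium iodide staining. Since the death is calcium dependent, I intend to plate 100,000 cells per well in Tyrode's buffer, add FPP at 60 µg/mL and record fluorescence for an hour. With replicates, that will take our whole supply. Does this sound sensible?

Change the order first, because FPP can precipitate in calcium-containing buffer, probably wasting part of your supply. Wash each line twice in calcium-free PBS and resuspend in saline with propidium iodide. Let the cells sit with FPP for 10 minutes, then bring CaCl₂ to 2 mM and start recording. You may need three- to sixfold less lipid, although that estimate applies to P815 cells and could partly reflect other buffer differences. Before committing the clones, test parental cells at 6, 9, 12, 18 and 30 µg/mL in saline, adding calcium either first or last.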